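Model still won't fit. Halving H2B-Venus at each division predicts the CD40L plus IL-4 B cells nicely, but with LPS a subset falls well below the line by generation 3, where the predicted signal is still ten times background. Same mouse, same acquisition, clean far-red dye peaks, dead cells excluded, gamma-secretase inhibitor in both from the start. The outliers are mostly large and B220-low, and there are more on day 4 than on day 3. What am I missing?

You're probably missing division-independent loss of H2B-Venus as cells become plasmablasts. Large, B220-low cells accumulating in LPS fit that identity, and histone replacement or degradation during differentiation could explain the loss, though that mechanism needs testing. Reporter shutdown alone can't explain it, because halving already assumes no new synthesis.

First add CD138 and IRF4 or Blimp-1, and compare Venus within each generation on days 3 and 4. Expect the Venus-low fraction to rise with CD138. A deficit that grows with time at the same generation, only in plasmablasts, supports this idea. Then separate three possibilities:

- The protein is being removed. Sort outliers and on-line cells from one generation and blot equal cell numbers with anti-GFP, using total H3 as a reference. Less fusion protein supports removal if the founders were equally bright, while unchanged protein suggests reduced fluorescence.
- The outliers came from dimmer founders. Marginal zone cells respond readily to LPS, and about half start out dim and appear more primed to differentiate. Culture narrow sorted bright and dim Venus bands separately, ideally also separating follicular and marginal zone cells. If the deficit disappears, use separate baselines.
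- Their divisions are undercounted. Clean peaks make this less likely, but check the dye profile of B220-low singlets alone.

If loss is confirmed, keep the halving term and add exponential decay for plasmablasts only, starting at differentiation. Until then, fit the B220-high cells separately, and don't read low Venus in a plasmablast as evidence that it never received a Notch signal.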